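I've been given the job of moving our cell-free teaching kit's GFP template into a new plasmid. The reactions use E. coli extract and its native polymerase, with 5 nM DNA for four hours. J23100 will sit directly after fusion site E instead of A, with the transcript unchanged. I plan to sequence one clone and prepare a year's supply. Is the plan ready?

An identical transcript doesn't guarantee identical transcription when the sequence just ahead of a small promoter is replaced. That sequence can affect strength, probably because the enzyme makes contact there as well.

The extract uses the same polymerase as living cells, so I suspect my new junction could give dim reactions that students would blame on their pipetting.

In cells, J23100 drops about 12.5-fold when its four-base scar goes from A to E. Extract may behave differently, so before scaling up I'll compare both templates at 5 nM in one batch. If E falls short, I'll restore A. If that's impossible, a designed blank spacer is too unreliable. I'll screen about 190 clones carrying 36 random bases between E and the promoter against the original's output, then sequence the matches and confirm them in extract.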